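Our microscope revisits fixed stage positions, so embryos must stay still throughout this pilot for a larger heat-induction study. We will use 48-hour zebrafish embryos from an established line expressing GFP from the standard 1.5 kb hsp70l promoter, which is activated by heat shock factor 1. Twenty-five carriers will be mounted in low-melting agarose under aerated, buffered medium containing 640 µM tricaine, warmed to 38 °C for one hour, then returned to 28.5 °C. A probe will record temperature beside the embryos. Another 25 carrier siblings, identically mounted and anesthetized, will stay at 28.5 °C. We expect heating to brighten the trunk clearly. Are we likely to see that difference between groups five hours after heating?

A visible difference requires the embryos to reach an inducing temperature, activate the promoter and produce fluorescent GFP in time. Routine hsp70l induction uses freely moving embryos in warmed water, so the question is whether agarose and anesthesia interrupt any of those steps.

Agarose conducts heat much like water. Heat crosses one or two millimetres in well under a minute, and the adjacent probe will show any lag in warming the chamber. An hour at 38 °C is a strong stimulus that 48-hour embryos tolerate.

Tricaine at 640 µM is about 170 mg/L, an ordinary immobilizing concentration. It suppresses nerve activity by blocking sodium channels, which would matter if induction required sensation or movement. However, heat shock factor 1 responds to protein stress within each heated cell, so trunk cells need neither. Tricaine combined with warmth could compromise circulation, but embryos this small obtain oxygen largely by diffusion through the skin, and the medium is aerated. Buffering removes the concern about tricaine's acidity.

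Mounting or prolonged anesthesia might cause some background expression, but the identically treated siblings account for this, and such mild stress should fall far short of a full heat shock. The promoter's normal activity in the lens does not affect a trunk readout.

Finally, transcription begins during heating, and GFP translation and maturation take roughly one to two hours. The protein then persists for many hours, so imaging at five hours allows accumulation without appreciable loss.

The conditions needed for induction therefore still hold in the mounted embryos. Heated trunks are expected to be clearly brighter than control trunks at five hours, and the pilot should proceed as planned.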